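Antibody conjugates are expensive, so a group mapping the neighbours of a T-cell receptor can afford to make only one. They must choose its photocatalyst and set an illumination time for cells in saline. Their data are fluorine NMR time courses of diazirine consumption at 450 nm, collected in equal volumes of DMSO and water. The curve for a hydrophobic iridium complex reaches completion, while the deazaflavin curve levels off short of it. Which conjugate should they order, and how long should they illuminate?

Neither decision can rest on these curves. Excited deazaflavin converts DMSO into dimethyl sulfone and is destroyed sooner in the process. Its plateau may therefore reflect a solvent the cells will never meet, leading to the wrong conjugate or an unnecessarily long exposure.

First repeat its time course in phosphate-buffered saline containing 100 µM diazirine, 10 µM catalyst and just 2% DMSO from stocks. Include a water-soluble iridium analogue for a direct comparison. After 10 minutes of argon sparging, irradiate for 1, 2, 5 and 15 minutes. Add 100 µM 4-(trifluoromethyl)benzoic acid, and calculate percentage conversion as 100 × (1 − R/R₀), using the diazirine-to-standard integral ratios of lit (R) and dark (R₀) samples.

Deazaflavin may now finish within minutes. The solvent effect is too poorly quantified to correct the old curves arithmetically.

Next, label a test protein in aerated buffer over a range of exposures, since catalysts with equal conversion can label unequally and iridium may still win. Order the conjugate on that evidence, and refine the shortest adequate exposure on cells.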